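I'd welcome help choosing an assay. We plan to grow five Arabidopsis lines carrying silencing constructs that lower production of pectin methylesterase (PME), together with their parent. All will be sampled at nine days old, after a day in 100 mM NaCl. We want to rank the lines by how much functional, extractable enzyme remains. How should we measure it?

With salt involved, I first ask whether the difference you seek would survive removal from the plant. Effects that depend on an enzyme's ionic surroundings can be lost on extraction. That is probably why salt-treated and untreated seedlings give similar PME extracts despite their differing walls.

Such a loss matters when you are studying how hard existing enzyme works. Your constructs change how much is made, and that difference stays in the extract.

The ordinary comparison on identical pectin plates is therefore right. Make three independent extracts per line, load 5 µg protein in equal volumes, and incubate overnight at 37°C. Stain with ruthenium red and rank halo areas against the parent's.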